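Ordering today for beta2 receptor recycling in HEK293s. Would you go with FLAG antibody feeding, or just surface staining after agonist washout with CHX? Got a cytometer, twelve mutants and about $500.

I'd go with surface staining after washout, which is cheaper and easier across twelve mutants. Assuming they're all FLAG-tagged, buy one directly conjugated anti-FLAG, isoproterenol and alprenolol, which should roughly fit your budget.

Compare untreated cells, 10 µM isoproterenol for 30 minutes, and agonist followed by 60 minutes of washout in 10 µM alprenolol. Keep CHX throughout, make isoproterenol fresh with ascorbate, lift without trypsin and stain on ice. Recycling is the signal regained divided by the signal lost. Include wild type in every run.

Save feeding for mutants that barely internalize or have large intracellular pools, where that ratio becomes unreliable. M1 is ideal then because EDTA strips it, but it needs calcium to bind and a free FLAG N terminus.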